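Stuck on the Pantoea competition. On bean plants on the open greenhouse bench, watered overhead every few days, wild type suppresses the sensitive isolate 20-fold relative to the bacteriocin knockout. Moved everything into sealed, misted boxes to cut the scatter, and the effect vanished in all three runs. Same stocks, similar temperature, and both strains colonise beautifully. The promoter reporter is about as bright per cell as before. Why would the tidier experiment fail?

You may have tidied away the release step. Drying on the bench probably ruptures some producers and frees the bacteriocin, whereas constant humidity keeps them intact. Drying releases syringacin M from Pseudomonas, but needs testing in Pantoea. Your reporter only shows expression. Less likely, wet leaves dilute the toxin, disperse mixed aggregates or make the target less susceptible.

- Establish wild-type and knockout competitions for two days, then keep boxes humid or open them daily until the leaves dry, and remist. Include a bench control. Count after two final humid days, since suppression should appear as survivors regrow.
- Spot filtered leaf washes and sonicated recovered cells on the target. Activity confined to cells in humid boxes, but free after drying, supports release. Concentrate the washes first.
- Add producer lysate to targets on humid leaves to check that they remain susceptible.

If drying barely lowers producer counts, try two days at about 33% humidity. If cycling restores suppression, keep the boxes with a fixed drying schedule. Otherwise, return to the bench with randomised blocks.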